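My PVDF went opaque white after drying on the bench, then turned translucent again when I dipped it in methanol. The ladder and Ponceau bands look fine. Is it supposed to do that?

Yes, that's normal. PVDF turns white when air fills its pores and translucent when methanol wets them again, and the protein stays bound throughout. After 15 to 30 seconds in methanol, rinse it in water, give it about five minutes in TBST, and block as usual. Keep it wet from then on, and if white patches appear before you block, just repeat the methanol dip.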